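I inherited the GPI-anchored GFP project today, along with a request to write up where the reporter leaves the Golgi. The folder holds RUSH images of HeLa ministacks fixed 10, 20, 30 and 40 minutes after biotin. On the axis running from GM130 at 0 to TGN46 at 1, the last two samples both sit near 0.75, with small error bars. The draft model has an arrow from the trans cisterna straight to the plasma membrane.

The series stops at 40 minutes, when cargo is probably still arriving from the ER. My coordinate is a weighted mean, so a quarter at cis and three quarters in the TGN would give 0.25 × 0 + 0.75 × 1 = 0.75. Small error bars cannot exclude that.

My priority is a chase of at least an hour, ending with an empty ER and usable Golgi signal. I will stain galactosyltransferase too, to see whether the reporter moves beyond the trans-Golgi.

I also need immunogold sections from the plateau. I will tabulate gold percentages by compartment in more than 15 GM130-oriented stacks, recognising the TGN by its tubules and vesicles, and look for two peaks.

To trace what gets secreted, I will build a soluble version with a furin site. Largely intact protein in lysates and exclusively cleaved protein in medium would favour the TGN route, without proving it alone.

Published findings are mixed, so I must verify this here. Meanwhile, the arrow goes, and I will describe TGN passage as likely but untested.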